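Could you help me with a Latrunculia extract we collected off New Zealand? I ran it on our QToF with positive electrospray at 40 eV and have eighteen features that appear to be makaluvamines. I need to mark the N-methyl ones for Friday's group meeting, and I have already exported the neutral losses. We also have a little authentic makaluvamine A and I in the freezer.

Pair each candidate with its unmethylated parent formula, then check that precursor and core fragment both gain CH₂. Expect the methylated core at m/z 202.0975, versus 188.0818 without it. Don't filter your export for •CH₃ or CH₄ loss, since even methyl-free makaluvamine I shows both, seemingly from a rearranging core. Thaw both standards, collect reference spectra, and make sure the comparison separates A from I, as it has had little testing. On Friday, present consistent shifts or N-methyl reference matches as putative, and leave features with only methyl loss unassigned.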